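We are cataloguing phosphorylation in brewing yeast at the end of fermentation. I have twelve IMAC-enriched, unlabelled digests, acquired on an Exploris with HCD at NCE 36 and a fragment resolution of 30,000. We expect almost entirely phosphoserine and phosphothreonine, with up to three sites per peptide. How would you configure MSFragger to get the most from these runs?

Search phosphate solely as labile mass offsets, and clear it from your variable modifications. Your collision energy knocks off most phosphates, so even a triply modified peptide can be recognized from its backbone fragments and total added mass. A hybrid that keeps variable phosphate adds many positional candidates with little supporting signal. It is competitive around NCE 25, but here offsets alone should match about a seventh more spectra.

Switch to labile mode with 0, 79.96633, 159.93266 and 239.89899, limited to S, T and Y. Use delta mass localization, give −18.01056 as the fragment remainder, and leave the diagnostic and peptide remainder fields empty. Neutral loss removal stays on because lost water resembles that remainder.

Have shifts reported as variable modifications, then apply Percolator and a 1% FDR cutoff. Place the sites using PTMProphet in lability mode, without its phosphoric acid loss.

My estimate draws on a narrow base of human data. Run a hybrid on one yeast sample too, and compare unique peptides and localized sites as well as spectra.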